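When does a missing signal mean that something is missing? Cells deprived of one sulfating enzyme can stop binding antithrombin, a probe for 3-O-sulfate on their surface sugars. Most of that sulfate may nevertheless remain, in motifs that antithrombin never recognised and that mass spectrometry can reveal.

Genome searches have comparable gaps. A standard database can return no hits for the *ail* gene in *Yersinia enterocolitica* strains that possess it, probably because its reference copy is too dissimilar. Successful hits on other genes offer no protection. Both methods survey a narrower class than their users intend.

**Worked case**

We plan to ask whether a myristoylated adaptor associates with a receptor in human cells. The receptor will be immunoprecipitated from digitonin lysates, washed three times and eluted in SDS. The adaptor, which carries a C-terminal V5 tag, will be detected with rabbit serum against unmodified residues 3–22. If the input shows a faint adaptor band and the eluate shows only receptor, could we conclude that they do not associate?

The experiment may sort a mixed population, yet one narrow probe must follow all of it. A signal before sorting proves only that some members are visible. Unmodified adaptor could supply the input band, much as favoured motifs supply antithrombin binding, while myristoylated adaptor escapes notice like the divergent gene. If only that form binds the receptor, a real interaction would be dismissed.

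A polyclonal serum against an unmodified N-terminal peptide can almost wholly overlook the myristoylated protein after SDS, even when the peptide starts beyond Gly2. The evidence is one antiserum, and the mechanism is untested. Probe input and eluate for V5, alongside a control immunoprecipitation. Also compare both antibodies on dilutions of wild-type and Gly2-to-alanine adaptor, confirming modification by myristate labelling. Unless the serum detects both forms equally, judge association from the V5 blot.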